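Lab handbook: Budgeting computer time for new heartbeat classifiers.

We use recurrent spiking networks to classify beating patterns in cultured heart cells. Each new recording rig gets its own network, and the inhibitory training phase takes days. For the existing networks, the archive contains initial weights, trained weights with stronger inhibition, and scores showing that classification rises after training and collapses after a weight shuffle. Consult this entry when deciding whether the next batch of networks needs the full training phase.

A quick reading of the archive would commit us to days of training that one inhibitory scale factor might replace. Shuffling can leave busy neurons under-inhibited, so the collapse does not establish that training is necessary.

1. Calculate g, the ratio of mean inhibitory to mean excitatory charge per spike at rest, before and after training. This captures the overall shift.
2. Create a network from the initial weight distribution and multiply its inhibition by g_after/g_before. Avoid the trained distribution, which would amount to shuffling again.
3. Run the same recordings without plasticity. Compare rates, irregularity and correlations with the trained network's, and sweep g if they disagree, because a fair comparison needs similar dynamics.
4. Retrain every readout, since each network encodes beats differently. Across seeds, use held-out scores to find (trained − scaled)/(trained − initial), the fraction of the gain that skipping training would sacrifice.
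5. If that fraction is negligible, budget for scaling and readout fitting only. Recheck for different inputs or long rhythm patterns, because the shortcut has little evidence behind it there.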